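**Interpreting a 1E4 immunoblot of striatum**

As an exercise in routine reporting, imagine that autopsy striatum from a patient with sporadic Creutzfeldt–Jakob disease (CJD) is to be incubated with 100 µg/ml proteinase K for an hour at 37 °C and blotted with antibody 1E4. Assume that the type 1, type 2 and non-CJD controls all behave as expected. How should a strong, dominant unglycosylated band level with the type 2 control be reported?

With 1E4, check the enzyme concentration before interpreting a 19 kDa band. After weak digestion, at 5–10 µg/ml, both type 1 and protease-sensitive abnormal prion protein can imitate type 2. That imitation dominates only at low doses, and beyond 25 µg/ml type 1 runs chiefly at 21 kDa.

The present specimen receives 100 µg/ml, comfortably past that threshold, and its controls are sound. Its strong 19 kDa band thus carries the conventional meaning, and further digestions are unnecessary. Sign the specimen out as type 2.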